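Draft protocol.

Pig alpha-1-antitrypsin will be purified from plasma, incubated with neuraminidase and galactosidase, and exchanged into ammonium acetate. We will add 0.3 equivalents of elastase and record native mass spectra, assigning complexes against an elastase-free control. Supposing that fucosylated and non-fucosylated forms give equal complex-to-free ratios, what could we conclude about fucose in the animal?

Comments. Contaminants could be mistaken for complexes, but your elastase-free control covers that.

However, the molecule is partly dismantled before testing, and interactions can vanish with the parts that support them. A nanobody can bind two histones together yet neither separately, so testing them singly excludes its real target.

Your fucose might likewise need its outer sugars, making equal ratios a false negative. Human M1V antitrypsin keeps its core fucose after desialylation but loses the binding advantage, which probably works through the sialylated tips. Whether pig protein does so needs checking.

Equality would apply only to trimmed protein, so test the digestion as a functional change:

1. Reserve an untreated aliquot and give it the same elastase dose.
2. Compare resolved peaks 146 Da apart within each aliquot, over three independent experiments, also counting the digested aliquot's peak 308 Da above the non-fucosylated form, since antennary fucose protects one galactose.
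3. If only untreated protein shows a difference, attribute the null to trimming.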